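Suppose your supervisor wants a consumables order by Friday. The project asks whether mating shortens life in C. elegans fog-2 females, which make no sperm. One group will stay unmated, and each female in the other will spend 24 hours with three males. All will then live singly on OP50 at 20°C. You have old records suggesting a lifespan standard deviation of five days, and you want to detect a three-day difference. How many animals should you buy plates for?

Your order depends above all on how many worms will die of old age, and you should expect only 40–45% to do so in either group.

You might guess that the virgins will wander off looking for males and dry out on the wall. That takes only about one in a hundred. Their real danger is vulval rupture, where the intestine pushes out through the vulva, and it can take over half. Mating nearly abolishes rupture. But one day's sperm can keep a female reproducing while her egg-laying system fails, so about half the mated animals die with larvae hatching inside them. An allowance borrowed from ordinary hermaphrodites would underestimate your losses roughly eightfold.

Now work it through. For 80% power at two-sided 5% significance, you need about 16 × (standard deviation / difference)² age-related deaths per group. Five days and three days give you 45. Divide by 0.40, and you get 113 animals. If you want to be cautious, divide by 0.33 and get about 135.

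Then allow separately for failed matings. If you provisionally assume that seven in ten succeed, you must pair about 162 females to get 113 mated ones. So buy for 275 females, multiplying by the plates your transfer schedule requires.

Experience in other laboratories is mixed, and temperature, food and handling may shift these rates. Check yours with a pilot, and follow it until the last worm dies, or you may miss late ruptures. Decide beforehand what counts as rupture, and write down the day and cause of every loss.

When the experiment ends, tabulate those causes by group. Matching totals should not reassure you, because each group has lost a different kind of animal. Report lifespan as conditional on escaping rupture and hatching. Censoring can be biased too, so run the comparison again with both events counted as deaths.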